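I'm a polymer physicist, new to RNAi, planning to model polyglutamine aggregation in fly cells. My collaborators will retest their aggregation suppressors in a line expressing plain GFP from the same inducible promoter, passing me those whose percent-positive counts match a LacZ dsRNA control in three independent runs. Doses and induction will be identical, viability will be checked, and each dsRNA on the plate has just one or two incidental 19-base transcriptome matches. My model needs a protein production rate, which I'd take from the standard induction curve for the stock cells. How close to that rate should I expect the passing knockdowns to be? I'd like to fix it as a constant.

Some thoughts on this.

What has to be true for one constant to work? Each knockdown must produce protein like the LacZ control, and that control must produce it like the stock cells. I'll take those links in turn.

Could dying cells or uneven induction break the first? Viability checks and identical dosing make both small worries. What about the 19-base matches? One or two can occasionally silence another gene, but I wouldn't expect a shared shift across unrelated sequences.

Does matching percent positive mean matching production? No. It counts cells above a threshold. If induced cells sit well above that threshold, their output could halve while the count barely moves. Three runs would reproduce the same blind spot. And which knockdowns reach this test? They were picked for reducing aggregation. Making less protein is an easy way to do that, so I expect some modest expression reducers to pass.

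Is the second link any safer? LacZ dsRNA has no intended fly target, but those cells still take up and process a load of RNA. They also go through the delivery procedure and days of incubation. The stock cells behind the curve presumably had none of this. That treatment could shift induced expression across the whole plate, and comparing with LacZ would cancel the shift out of view.

Would a modest error matter? I think so. Nucleation can depend steeply on concentration, so your fit could mistake slower production for altered aggregation kinetics.

I can't give you a defensible tolerance from this filter. A twofold difference could pass unnoticed, more likely downward. I'm confident about that gap, though unsure of the actual offsets. I wouldn't fix the rate at the stock value. Ask for an early time course of GFP intensity per cell, with untreated and LacZ wells alongside the hits. Then scale the stock rate by each knockdown's slope relative to untreated cells.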